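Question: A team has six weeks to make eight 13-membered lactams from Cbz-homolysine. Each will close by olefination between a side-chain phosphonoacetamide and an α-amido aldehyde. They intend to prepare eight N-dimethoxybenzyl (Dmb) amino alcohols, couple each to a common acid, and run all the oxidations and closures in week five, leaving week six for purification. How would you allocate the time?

Model answer: All eight routes rely on a bulky shaping group adjacent to the centre that must react. Such a group has two opposing effects, since it can draw the chain ends together while impeding their final approach. When a series shares that design, its members may all fail together.

Each amino alcohol here delivers Dmb to the amide beside the aldehyde. In the 12-membered lysine series, that placement can eliminate cyclization, probably because obstruction dominates, whereas Dmb on the ε-nitrogen promotes it. The larger ring may behave differently, but the team would find out too late to rebuild.

The first fortnight should go to settling placement with one side chain. Following the lysine route, reductively aminate the side-chain amine with 2,4-dimethoxybenzaldehyde and NaBH₃CN before phosphonoacetylation. Compare this precursor on a small scale with the central-Dmb isomer and an unsubstituted control, checking for monomer by mass spectrometry and for leftover aldehyde by NMR. Spend the remaining four weeks making the series with whichever design closes best.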